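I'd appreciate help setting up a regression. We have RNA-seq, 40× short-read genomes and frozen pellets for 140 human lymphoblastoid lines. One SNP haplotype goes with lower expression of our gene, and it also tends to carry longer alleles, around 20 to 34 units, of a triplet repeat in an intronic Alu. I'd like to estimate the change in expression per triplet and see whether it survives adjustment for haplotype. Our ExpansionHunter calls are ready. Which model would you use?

Remeasure the repeat before fitting anything. Separating length from haplotype depends on variation among those longer alleles, and short-read calls can be wrong in over half of their carriers. A likely reason is that few reads cross the tract and anchor within the Alu. Your locus's error rate is unknown, and ExpansionHunter's errors need not run in one direction, so a blanket correction won't help.

Keep the genomes for SNP haplotypes. Extract DNA from all 140 lines, including apparent homozygotes, which may conceal a missed allele. Amplify by long-range PCR from unique flanks, check the products on a gel, and obtain around 3,000 nanopore reads through the repeat per line. Process everything with one basecalling model and identical TRGT boundaries. Look at the reads wherever a call contradicts its bands or haplotype.

Next, send a subset covering the length range for fragment analysis. Deep nanopore counts can still be biased, and a bias that grows with length would distort your slope.

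Then regress expression on summed allele length and your usual covariates, with and without haplotype dosage.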